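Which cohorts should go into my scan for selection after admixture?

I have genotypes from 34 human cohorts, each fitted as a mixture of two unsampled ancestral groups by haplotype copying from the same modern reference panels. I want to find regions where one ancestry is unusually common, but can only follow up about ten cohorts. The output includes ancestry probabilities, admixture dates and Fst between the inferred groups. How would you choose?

Most people would take the ten with the highest Fst, expecting the cleanest ancestry calls. Your scan does need clean calls, but across real cohorts that Fst can be practically unrelated to expected accuracy. Even distant ancestors get confused when every reference is equally related to both.

Shortlist by Rst, which measures how differently your references relate to the two groups. Rebuild groups a and b from their most probable segments, dropping cohorts with almost no minor ancestry. Compute Weir–Cockerham Fst (F) from each group to every panel p, using per-site sample counts. Then take:

Rst = mean over panels of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]).

Favour high values, though there is no accepted threshold. Low scorers can look more certain than they are, so see whether one panel is nearest to both groups and whether independent dating agrees.

Rst tracks expected accuracy only loosely, and the evidence for it is narrow. Before scanning, simulate mixtures resembling your shortlist, leave the true ancestors out of the references, and see how well their segments are recovered.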